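When is one cell really two? In single-cell sequencing, you digest a tissue, trap the pieces in droplets and call each piece a cell. Tightly joined neighbours can resist digestion, which probably accounts for many apparent hybrids of two cell types. Whatever travels together gets counted together, and the census comes up short.

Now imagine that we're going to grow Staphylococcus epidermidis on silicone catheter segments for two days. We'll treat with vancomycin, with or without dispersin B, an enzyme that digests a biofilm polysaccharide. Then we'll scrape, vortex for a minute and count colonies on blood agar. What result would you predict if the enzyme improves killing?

Ask what travels together here, and whether it's the same in both tubes, because the better separated sample will always seem more populous than it otherwise would. Our attached neighbours are staphylococci, and our droplet is the spot where a clump lands on agar. If the enzyme makes clumps five times smaller while survivors fall fivefold, the plates look identical, and we wrongly announce a failure.

DNase can raise Staphylococcus aureus counts, probably by splitting clumps. For our organism and enzyme that is a suspicion, but enough that equal or higher counts can't yet mean no benefit. So run an enzyme-only arm against vehicle, counting the rinses too, and put all four suspensions under a microscope. If they're comparably dispersed, trust the comparison. If they aren't, wash out the vancomycin, sonicate at a setting that leaves free cells unharmed, and plate again once the particle sizes match.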